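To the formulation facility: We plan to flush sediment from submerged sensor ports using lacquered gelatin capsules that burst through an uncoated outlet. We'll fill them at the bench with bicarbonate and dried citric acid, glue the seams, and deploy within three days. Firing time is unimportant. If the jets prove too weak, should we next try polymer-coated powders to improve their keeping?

Your jet depends on a plug that is immersed well before it breaks. If such a plug grows frailer by the minute, a sluggish pressure source will open it at low pressure, which is easily mistaken for spoilage.

Gelatin outlets probably do just that. Drying the acid takes away water that drives gas production and sacrifices over half the burst pressure, even in fresh capsules. Coated powders also react too slowly, so you might abandon a workable design.

Try undried citric acid monohydrate next, with 1.2 times its mass of bicarbonate, and move assembly into air at 15–19% relative humidity. Heat-seal the capsules in foil under that atmosphere, and hold them at room temperature without desiccant. Send us five fresh and five stored capsules for pressure traces, which should show comparable bursts, with the stored ones firing later.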